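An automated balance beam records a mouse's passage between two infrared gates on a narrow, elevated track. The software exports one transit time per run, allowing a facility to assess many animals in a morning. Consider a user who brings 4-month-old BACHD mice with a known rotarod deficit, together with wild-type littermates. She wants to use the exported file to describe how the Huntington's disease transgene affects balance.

The gates register arrival but cannot see footing. An animal that scrambles across with its hind paws slipping may record a better time than one that places every step. BACHD mice can be faster than controls on beams and poles between 2 and 12 months of age, even with poor rotarod performance. Automating the clock leaves this ambiguity intact.

Begin by stating the expected direction for the particular line, age and task. Here, shorter transits are plausible. In another line the sign may change with age, as in N171-82Q males, which tend to descend poles quickly when young and slowly by 14 weeks. Results vary between laboratories, so confirm the direction in a small local pilot and keep the tests two-sided.

Next, mount a camera where it can see the paws. Count slips and falls for every run, and present them beside transit time. Compare the genotypes again using only controlled crossings, stating how many runs each group lost. Short transits with extra slips indicate poorer control and should never be described as improved balance.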